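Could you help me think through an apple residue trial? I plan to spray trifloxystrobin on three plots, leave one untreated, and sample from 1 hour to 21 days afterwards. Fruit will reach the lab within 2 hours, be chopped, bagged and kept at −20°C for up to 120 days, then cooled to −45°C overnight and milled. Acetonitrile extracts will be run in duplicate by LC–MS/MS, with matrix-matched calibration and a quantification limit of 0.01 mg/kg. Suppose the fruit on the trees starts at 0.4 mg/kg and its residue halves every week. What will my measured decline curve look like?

I'll begin with what is on the trees: 0.4 mg/kg at one hour, 0.2 at day 7, 0.1 at day 14 and 0.05 at day 21. Even the last value is five times the quantification limit, so the tail is measurable. What could change those amounts between picking and injection?

My first thought is loss after chopping, since trifloxystrobin has a methyl ester that can hydrolyse to its acid, and cutting releases enzymes. But apple tissue is acidic, which does not favour that hydrolysis, the compound is generally stable in frozen crops, and 120 days at −20°C is an ordinary storage period. An equal percentage loss from every sample would only lower the curve. To change its slope, losses must differ between dates. If I analysed everything together, the earliest samples would have just three extra weeks in the freezer. Even a pessimistic 20% loss over 120 days would make roughly a 4% difference across the series, against an eightfold decline in the field.

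I also wonder about subsampling, because much of the residue sits in or on the peel. Uneven amounts of peel could move individual results, but milling hard-frozen pieces is a good way to distribute it, and I see no reason for a trend with sampling date. Acetonitrile extracts this compound well, and matrix-matched calibration deals with most ion suppression.

So I expect the measured curve to follow the real one, at about 0.4, 0.2, 0.1 and 0.05 mg/kg on days 0, 7, 14 and 21, with ordinary plot scatter and perhaps slightly incomplete recovery. On a natural log scale it should be a straight line with a slope near −0.10 per day, giving a half-life of about seven days. The untreated plot should stay below 0.01 mg/kg.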